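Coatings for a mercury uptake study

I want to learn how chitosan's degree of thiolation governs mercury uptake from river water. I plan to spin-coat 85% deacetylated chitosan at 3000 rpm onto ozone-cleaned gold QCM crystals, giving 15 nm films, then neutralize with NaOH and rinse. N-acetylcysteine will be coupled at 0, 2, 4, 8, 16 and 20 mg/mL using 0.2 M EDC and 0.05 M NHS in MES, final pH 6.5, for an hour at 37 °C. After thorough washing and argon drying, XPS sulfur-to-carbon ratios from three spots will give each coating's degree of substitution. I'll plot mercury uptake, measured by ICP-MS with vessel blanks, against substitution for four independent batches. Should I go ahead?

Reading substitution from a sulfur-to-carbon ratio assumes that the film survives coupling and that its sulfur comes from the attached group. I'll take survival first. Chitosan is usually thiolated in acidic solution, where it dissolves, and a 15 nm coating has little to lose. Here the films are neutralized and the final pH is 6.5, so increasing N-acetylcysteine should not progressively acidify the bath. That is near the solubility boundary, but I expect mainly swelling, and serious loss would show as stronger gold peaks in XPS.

Dissolving is only one way to lose a film, though. What holds this one to the crystal? It is merely adsorbed, whereas thiols bond strongly to gold. N-acetylcysteine is small enough to cross a swollen 15 nm layer, and at up to about 120 mM it could compete for the surface and release the chitosan.

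That risk rises with dose. The most sulfur-rich samples could then be damaged coatings on thiol-covered gold, and their mercury uptake would reflect lost polymer and exposed metal. The zero-dose coating would look fine. Subtracting gold-bound sulfur would neither restore the film nor show that the remainder is attached to chitosan.

I would first run the series on spare crystals with a buffer-only control, measuring dry thickness by ellipsometry and recording Au 4f and resolved S 2p spectra. Exclude any dose that gives a film thinner than that control, rising gold or thiolate near 162 eV. Use only intact films for uptake, estimating substitution from sulfur near 164 eV.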